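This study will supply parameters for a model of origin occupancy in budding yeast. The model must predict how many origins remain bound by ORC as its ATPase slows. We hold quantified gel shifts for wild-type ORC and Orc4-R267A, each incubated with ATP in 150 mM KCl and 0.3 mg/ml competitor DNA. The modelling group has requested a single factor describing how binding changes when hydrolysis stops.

We will derive the factor from new reactions comparing wild-type ORC in ATPγS with wild-type ORC in ATP. Working below saturation on one gel, we will calculate shifted/(shifted + free) and divide the ATPγS value by the ATP value, expecting roughly one. Long incubations will include a check for analogue turnover.

The mutant lanes will not set this parameter. Despite normal footprints in mild buffer, R267A loses the approximately sevenfold ATP stimulation under our conditions, so the model would wrongly empty origins as hydrolysis slowed. Because the evidence covers one origin, we will check others before generalising.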